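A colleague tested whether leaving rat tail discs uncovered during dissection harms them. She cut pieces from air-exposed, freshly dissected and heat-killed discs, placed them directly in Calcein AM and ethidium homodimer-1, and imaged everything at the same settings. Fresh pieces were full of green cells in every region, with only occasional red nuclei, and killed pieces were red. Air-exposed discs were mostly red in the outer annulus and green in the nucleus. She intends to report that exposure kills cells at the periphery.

Her interpretation is sound. A red outer annulus beside a green nucleus deserves a second look, because Calcein AM can fail to label living cells in dense disc matrix while ethidium continues to label dead ones. When that happens, even freshly dissected annulus appears dead, and a collagenase treatment is needed before staining.

Here the fresh pieces were full of green cells in every region, including the outer annulus, after the same direct staining. Calcein therefore reaches living cells in her preparation. The killed pieces alone could not have established that, although they do confirm that dead cells are detected. There is no reason to repeat the experiment with digestion, which would take longer and could disturb the architecture.

She should finish the ordinary analysis by counting at least three fields per piece, away from blade damage, and calculating 100 × green/(green + red). She can then compare exposed and fresh tissue region by region, treating animals as the replicates, and report the peripheral loss as cell death.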